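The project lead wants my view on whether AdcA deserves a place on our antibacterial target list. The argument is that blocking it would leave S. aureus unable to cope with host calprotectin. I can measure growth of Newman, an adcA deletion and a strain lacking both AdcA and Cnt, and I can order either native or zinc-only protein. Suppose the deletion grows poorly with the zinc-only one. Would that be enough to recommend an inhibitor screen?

It wouldn't, because our argument rests on the protein that patients make. Newman without AdcA does grow worse than its parent against zinc-only calprotectin. Against wild-type in the same assay, no defect is detectable. I could end up selling a target on a weakness that the native protein doesn't expose.

Why would removing a binding site make AdcA matter more? Possibly the metals left free hamper zinc uptake through Cnt. Or withholding them might induce Cnt more strongly and mask the defect. Both are only candidate explanations, and I needn't choose between them. Under either, the variant is a different metal environment and belongs in a separate table.

So I need a dilution series of native protein with all three strains. I'll divide each optical density by that strain's value without protein and compare the mutants with the parent at each concentration. The double mutant matters because AdcA's contribution emerges when Cnt is absent, and I don't want to mistake a backup for something useless.

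I'll order native calprotectin and base my recommendation on that series.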